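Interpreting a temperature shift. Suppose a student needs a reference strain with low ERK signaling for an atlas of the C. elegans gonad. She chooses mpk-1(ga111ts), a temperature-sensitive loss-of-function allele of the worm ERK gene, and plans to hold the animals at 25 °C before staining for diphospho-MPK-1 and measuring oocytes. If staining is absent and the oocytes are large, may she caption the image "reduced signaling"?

Staining can mislead when it is used to assign a regulator's effect. Loss of rskn-1 brightens the loop, yet counters activated Ras at 25 °C and enlarges weak mpk-1 oocytes at 20 °C. For lip-1, even the direction of change is contested. Such genes need regional scoring and crosses into both backgrounds at both temperatures, with the crosses deciding the phenotype prediction.

Here, however, the allele is already known to impair the kinase itself, and both observations would match that defect. She needs no further crosses and should use the caption as planned.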